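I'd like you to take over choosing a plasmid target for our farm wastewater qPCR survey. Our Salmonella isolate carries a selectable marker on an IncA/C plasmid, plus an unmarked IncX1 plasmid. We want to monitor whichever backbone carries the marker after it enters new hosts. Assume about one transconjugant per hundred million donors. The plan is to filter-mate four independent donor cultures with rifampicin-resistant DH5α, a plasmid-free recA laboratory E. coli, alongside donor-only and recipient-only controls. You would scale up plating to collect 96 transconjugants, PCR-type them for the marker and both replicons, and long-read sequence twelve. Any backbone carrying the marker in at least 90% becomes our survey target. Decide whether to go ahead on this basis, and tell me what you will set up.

One transfer per hundred million donors suggests that the marked plasmid hardly moves unaided. Selection may therefore recover rare rearrangements, such as the marker jumping onto IncX1 or the two plasmids fusing so that IncX1 drives transfer. Your typing would distinguish some of these, although a colony positive for both replicons would not reveal which carries the marker.

The incoming DNA then meets DH5α, which I know lacks EcoKI restriction as well as RecA. DNA that a wild host might cut can survive there, and a fusion that would separate by homologous recombination can stay intact. In a farm bacterium, the same fusion might resolve, leave the marker on one backbone and lose the other. DH5α could therefore preserve an intermediate, with both backbones passing your 90% rule.

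Would the design expose that? Four donor cultures guard against one early rearrangement dominating, and long reads establish linkage, so neither is my main concern. But every colony shares the same recipient, and collecting 96 only measures that host's outcome more precisely. Host dependence is a real risk, though results on it differ between laboratories and I cannot predict which backbone would win elsewhere.

At plating, spontaneous rifampicin-resistant Salmonella can appear about as often as your transconjugants, carrying the marker and both replicons. Your donor-only controls should reveal them at matched plating scale, but would not tell us which mating colonies to discard.

I would not choose the target from DH5α alone. I will mate the same four donor cultures in parallel with DH5α and two recombination-proficient farm recipients, one E. coli and one Salmonella, both lacking the marker and replicons. All recipients will carry a second chromosomal counterselection to exclude donor mutants. I will type about 32 colonies per host after regrowth and spread the twelve sequences across hosts and PCR patterns.

A backbone becomes the target only if it meets your threshold in both farm hosts, with linkage supported by sequencing. Otherwise, the survey will measure the marker itself alongside both replicons.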